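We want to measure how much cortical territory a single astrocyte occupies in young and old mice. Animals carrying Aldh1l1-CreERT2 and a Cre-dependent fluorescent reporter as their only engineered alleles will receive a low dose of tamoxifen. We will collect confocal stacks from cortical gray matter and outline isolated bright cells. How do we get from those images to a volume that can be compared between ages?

Most people would simply outline each labeled astrocyte and count its voxels, and following the signal back to its source shows that this is sound.

Tamoxifen lets Cre switch on the reporter in scattered cells, and fluorescent protein then spreads through each one. Assuming that it reaches the outer processes, the labeled boundary marks the cell's territory. A boundary enclosing N voxels of dimensions x, y and z therefore gives V = N × x × y × z.

This driver needs more care when it deletes a gene, because it can lower the corresponding protein in tongue nerves, as it does for Cav2, and so confuse the source of a phenotype. Here it only turns on a label. No endogenous gene is lost, and any fluorescent cells in peripheral nerves lie outside the cortical stack and add nothing to N.

Select isolated astrocytes contained entirely within the stack, apply the same boundary rule at both ages, and average V within each mouse. Compare those averages directly as astrocyte territory volumes.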